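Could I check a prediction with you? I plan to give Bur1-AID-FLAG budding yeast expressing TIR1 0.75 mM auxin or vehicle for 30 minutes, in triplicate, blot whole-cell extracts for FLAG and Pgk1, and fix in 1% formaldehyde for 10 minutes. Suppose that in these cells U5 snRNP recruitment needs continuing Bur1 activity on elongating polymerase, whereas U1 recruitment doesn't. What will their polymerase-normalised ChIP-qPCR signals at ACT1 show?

Let's draw what the qPCR counts: ACT1 fragments crosslinked to a snRNP, largely through the nascent RNA and its associated proteins. That signal depends on how many transcripts are present and how long the snRNP stays on each. Dividing by polymerase occupancy largely removes the first factor. Normally we see U1 peak around the intron and early second exon, then fall as U5 rises downstream. If Bur1 were irrelevant, the auxin and vehicle curves would roughly overlap.

Could we get that overlap because a chromatin-bound pool survives while the FLAG blot looks empty? We would need a small, protected fraction to sustain most of the phosphorylation at ACT1. But auxin degrons work well on nuclear proteins, and Bur1 associates transiently with elongation complexes. Polymerase crosses ACT1 in roughly a minute, so 30 minutes allows many replacements of both the polymerases and their phosphorylated partners. With strong depletion against Pgk1, residual kinase is more likely to soften the effect than hide it.

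We should also ask whether unchanged U1 recruitment means unchanged U1 signal. U1 is normally displaced after U5 arrives in the tri-snRNP, so blocking that arrival can prolong its stay. This could lift the downstream tail of the U1 curve, although transcript cleavage and release soon remove it from the gene anyway. It would do little to the initial loading, and would not make U1 fall alongside U5.

So we expect auxin to lower polymerase-normalised U5, most clearly over exon 2 where it normally peaks, while U1 stays near vehicle levels at its early peak and may persist somewhat further downstream. U5 will probably be reduced without vanishing, by an amount that depends on how completely Bur1 activity is lost.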